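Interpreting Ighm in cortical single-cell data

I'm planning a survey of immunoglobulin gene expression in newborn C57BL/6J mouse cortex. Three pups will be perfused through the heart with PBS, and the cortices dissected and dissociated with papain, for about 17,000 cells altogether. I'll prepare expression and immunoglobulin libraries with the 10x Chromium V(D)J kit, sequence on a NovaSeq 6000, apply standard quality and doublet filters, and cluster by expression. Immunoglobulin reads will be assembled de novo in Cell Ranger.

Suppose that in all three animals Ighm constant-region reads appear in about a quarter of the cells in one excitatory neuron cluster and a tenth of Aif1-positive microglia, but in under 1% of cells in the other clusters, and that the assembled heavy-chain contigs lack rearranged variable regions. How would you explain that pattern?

The first possibility to weigh is blood. PBS perfusion of newborns can be incomplete, and retained blood or meninges could supply B cells. However, those cells would form their own Cd79a-positive cluster and yield rearranged V(D)J contigs. Doublets would carry the same signatures, and implausibly many would be needed to account for a quarter of one neuronal cluster. RNA from broken cells would spread across clusters, so the rate below 1% elsewhere puts a low ceiling on that contribution.

The processing steps offer little alternative. PBS washes out blood but does not induce Ighm. Papain cleaves immunoglobulin protein and surface markers, but antibody bound to a cell supplies no RNA reads. Warm digestion induces stress genes, particularly in microglia, but is an unlikely source of such selective Ighm expression. Droplet lysis can expose some genomic DNA, and NovaSeq index hopping can misassign reads, yet neither should favour the same two populations in three animals. The immunoglobulin enrichment uses constant-region primers, so it can amplify unrearranged transcripts too. Because the chemistry captures 5′ ends, where variable regions lie, their absence is informative.

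Microglia do raise one further question, since they engulf neurons and could carry neuronal RNA. To explain a tenth of microglia, that cargo would have to be common, and abundant neuronal transcripts should accompany Ighm in the same cells. This is easy to check in the existing data, but engulfed RNA degrades quickly and is less likely to be the main source.

The best explanation is genuine, cell-type-specific transcription of the unrearranged Ighm locus in that excitatory population and in some microglia. Such germline transcripts require no V(D)J recombination and do not imply production of conventional antibody. The percentages are detection rates and probably underestimate the expressing fractions. Mapping the contigs' 5′ ends and performing in situ hybridisation would define the transcripts and locate them in intact cortex.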